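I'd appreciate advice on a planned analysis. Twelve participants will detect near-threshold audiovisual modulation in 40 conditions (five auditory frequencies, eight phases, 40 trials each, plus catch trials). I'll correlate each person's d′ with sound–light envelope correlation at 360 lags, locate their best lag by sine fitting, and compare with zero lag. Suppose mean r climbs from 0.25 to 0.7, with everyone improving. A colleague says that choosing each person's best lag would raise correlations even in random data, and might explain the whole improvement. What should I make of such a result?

My first thought is that your colleague has identified a real bias. Zero lag is among the candidates, so the best lag can hardly do worse, and everyone improving tells me almost nothing. What I need to know is whether selection could buy a rise from 0.25 to 0.7.

Searching 360 lags sounds like enormous freedom, but I take these to be phase shifts around one cycle of sinusoidal modulation. The predicted envelope correlations at any shift are then essentially a weighted sum of two fixed patterns, one sine and one cosine. Picking the best lag is therefore much like regressing 40 d′ values on two predictors, where zero lag uses one.

For pure noise, I would expect R² of about 2/39, giving a best r of roughly 0.2, and an individual would exceed 0.4 only about one time in twenty. If zero lag were truly best, with r of 0.25, the extra predictor would absorb about 1/38 of the remaining variance and lift r to roughly 0.3. Your result takes explained variance from about 6% to 49%. For noise to do that routinely, the 40 conditions would have to behave like a mere handful of independent observations. They come from separate trials, and a shared false-alarm rate shifts all of a person's d′ values equally, leaving the correlation untouched.

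I would read the result as good evidence that detection tracks envelope correlation at a nonzero lag, with selection contributing only a small part of the gain. To quantify that part, I would shuffle d′ across conditions and repeat the entire fit, or choose each lag on half the trials and compare it with zero on the other half. I expect a clear advantage to survive, although halving the data will lower the correlations somewhat.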